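A method that keeps most of a sample can still miss a particular kind of thing within it. Software that outlines leaf surface cells, for example, can report smaller, rounder shapes than a person tracing them, probably because it skips or splits the large, jigsaw-like ones. Plenty of cells get measured, yet a mutant with extra lobes can look ordinary. A generous haul says little about what escaped.

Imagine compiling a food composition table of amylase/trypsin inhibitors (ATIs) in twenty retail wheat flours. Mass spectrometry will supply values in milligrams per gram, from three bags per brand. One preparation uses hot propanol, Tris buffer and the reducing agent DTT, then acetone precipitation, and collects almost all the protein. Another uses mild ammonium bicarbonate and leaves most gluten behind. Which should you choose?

Here the generous haul is mostly gluten. Like the elaborate cells, the salt-soluble ATIs are a distinctive minority whose loss could pass unnoticed, leaving the table to understate what people eat. The propanol route can indeed give lower totals, particularly for the inhibitors called 0.19, 0.53 and WASI. They may dissolve poorly, although precipitation and digestion are also suspects.

Choose bicarbonate provisionally. Extract 50 mg of flour twice, each time with 0.5 mL of a 50 mM solution at pH 7.8 for half an hour at room temperature, and dry the combined extracts for digestion. Not every laboratory finds the same advantage. With no raw image to inspect for omissions, your check is to prepare a few flours both ways, in replicate, and compare them inhibitor by inhibitor.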